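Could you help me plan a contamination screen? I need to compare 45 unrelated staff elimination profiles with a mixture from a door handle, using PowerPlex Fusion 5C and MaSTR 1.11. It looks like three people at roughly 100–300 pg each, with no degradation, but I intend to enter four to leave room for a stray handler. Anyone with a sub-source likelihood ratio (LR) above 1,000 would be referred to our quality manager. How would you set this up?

Screen on the Overall LR, labelled "sub-sub-source". If three people are present and you enter four, staff who contributed nothing get Simple ("sub-source") LRs of roughly ten thousand to tens of billions, well past your threshold. Their Overall LRs stay below or near 1.

Entering too few has its own cost: with nobody set as known, Overall falsely excludes most minor or equal donors. Trying both counts is the first precaution, though its benefit for unknown mixtures is unproven. Run three and four, base referrals on Overall, and tell your manager whose result changes.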